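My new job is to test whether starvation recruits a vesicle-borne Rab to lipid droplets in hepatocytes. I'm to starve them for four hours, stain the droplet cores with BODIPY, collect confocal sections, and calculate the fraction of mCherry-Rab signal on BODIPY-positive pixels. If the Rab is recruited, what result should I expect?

To register, the protein has to arrive and then also share pixels with the dye. Any test with a second hurdle undercounts whatever clears only the first. I remember that fungal mutants can fuse normally yet score poorly in colony-based mating assays, probably because the fused cells fail to grow.

A vesicle parked against a droplet could likewise have arrived without scoring. I might get a flat result and wrongly dismiss this Rab.

Ral GTPases tend to sit beside mitochondria after CCCP, where overlap underestimates them, but for droplets that is only my suspicion. I'll draw intensity profiles across droplets in fed and starved cells. If the peaks are offset, I'll measure distances from puncta to droplet edges in both conditions, against puncta randomly repositioned in the same region. I won't normalize to a surrounding ring, which could make arrival look like loss.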